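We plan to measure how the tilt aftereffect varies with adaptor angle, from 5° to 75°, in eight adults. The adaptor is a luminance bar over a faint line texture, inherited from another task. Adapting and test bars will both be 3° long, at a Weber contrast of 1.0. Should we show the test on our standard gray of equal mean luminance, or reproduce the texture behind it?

Best answer: Going from a textured display to a bare one is reasonable to query. A switch of backdrop can weaken an aftereffect, possibly because adaptation depends on context. It can nearly erase transfer from a line-induced illusory contour to a bar on gray, which is why that test needs similar lines without offsets.

The influence is mainly on weak foregrounds, however. With one real bar adapting another, it is clear near 0.3 Weber contrast, but weak or absent near 1.0, where both of yours sit. You have little to gain from the texture.

Use your standard gray. Measure an unadapted baseline on it, counterbalance the adaptor angles, fit a logistic curve to the clockwise responses, and plot adapted minus baseline midpoint against angle.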